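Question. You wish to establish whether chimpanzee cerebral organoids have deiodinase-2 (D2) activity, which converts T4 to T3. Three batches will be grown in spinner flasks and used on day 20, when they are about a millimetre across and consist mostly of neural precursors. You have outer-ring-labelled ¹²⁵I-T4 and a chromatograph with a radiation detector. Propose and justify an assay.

Model answer. The reaction occurs inside cells, so the choice of sample decides how much else must happen before it registers. Each additional requirement is another way to miss a true positive. Immunologists lose tumour-killing T cell receptors in this way when they insist that the cells also multiply.

Sampling medium would insist that T3 also survive and escape, and could make an active tissue seem inactive. Precursor-rich cerebral organoids of this age can release no detectable T3 despite active D2, possibly because the cells retain it. That should be suspected, though not assumed, in the chimpanzee.

I would therefore assay sonicates, adding 10 nM unlabelled T3 so that deiodinase-3 is diverted from the labelled product. My pilot would combine 50–100 µg protein, 20 mM dithiothreitol, tracer and 1–2 nM T4 for 1–3 hours at 37°C, followed by methanol extraction of the complete mixture and chromatography. If D2 is present, labelled T3 should exceed tissue-free blanks, and 100 nM unlabelled T4 should suppress its formation.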